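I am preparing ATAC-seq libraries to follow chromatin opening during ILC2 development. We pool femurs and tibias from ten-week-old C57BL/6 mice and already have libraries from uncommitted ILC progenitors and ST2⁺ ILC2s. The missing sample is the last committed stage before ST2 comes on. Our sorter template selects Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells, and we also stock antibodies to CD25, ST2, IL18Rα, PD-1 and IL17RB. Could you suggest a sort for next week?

Take the α4β7 gate out of your template. This integrin declines as IL17RB appears and is low at the stage you need, so your library would come from a small, possibly unrepresentative remnant.

1. Start with live, single Lin⁻ CD127⁺ CD135⁻ cells, accepting every level of α4β7.
2. Select ST2⁻ IL18Rα⁺ events. IL18Rα stays on through commitment and is lost only after ST2 appears, so choosing negative cells would discard your target.
3. Collect the PD-1⁻ IL17RB⁺ quadrant, placing boundaries with fluorescence-minus-one controls.

Record CD25, but rely on ST2 to remove ILC2s. Roughly one ILC2 in twenty lacks CD25 and could contribute mature chromatin to your sample.

Before making libraries, run a pilot and check that α4β7 is lower on your target than on PD-1⁺ IL17RB⁻ progenitors. The stage order rests on limited evidence, so also culture some cells on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF. Expect mostly CD25⁺ ICOS-high progeny after five days, although proving commitment cell by cell would take clonal assays.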